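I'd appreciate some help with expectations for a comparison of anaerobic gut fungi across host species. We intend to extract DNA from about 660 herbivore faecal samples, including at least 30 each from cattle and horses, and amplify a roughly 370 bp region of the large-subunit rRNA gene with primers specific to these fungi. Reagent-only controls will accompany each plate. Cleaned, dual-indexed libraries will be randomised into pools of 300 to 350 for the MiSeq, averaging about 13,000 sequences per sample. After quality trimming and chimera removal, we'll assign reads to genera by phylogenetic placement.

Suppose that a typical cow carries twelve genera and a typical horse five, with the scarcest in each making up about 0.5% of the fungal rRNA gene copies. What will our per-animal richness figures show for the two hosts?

With 300 to 350 libraries in a pool, the figure to check is how many reads the scarcest genus receives. At 13,000 sequences per sample, a genus at 0.5% should contribute about 65. Even if filtering removed half, you would have roughly 30, and the chance of missing it through read sampling would be negligible. A weak library of only 1,000 usable reads would still detect it about 99% of the time. Because the primers are specific, few reads will go to other organisms, and randomisation spreads differences between runs across both hosts. Your depth is ample for these communities.

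Your richness figures should therefore come out at about twelve genera per cow and five per horse, with rarefaction curves levelling off well before your average depth. Individual animals will scatter around those values, but with at least 30 of each host, the difference of about seven genera should be clear. Cattle will show a little over twice the genus richness of horses.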